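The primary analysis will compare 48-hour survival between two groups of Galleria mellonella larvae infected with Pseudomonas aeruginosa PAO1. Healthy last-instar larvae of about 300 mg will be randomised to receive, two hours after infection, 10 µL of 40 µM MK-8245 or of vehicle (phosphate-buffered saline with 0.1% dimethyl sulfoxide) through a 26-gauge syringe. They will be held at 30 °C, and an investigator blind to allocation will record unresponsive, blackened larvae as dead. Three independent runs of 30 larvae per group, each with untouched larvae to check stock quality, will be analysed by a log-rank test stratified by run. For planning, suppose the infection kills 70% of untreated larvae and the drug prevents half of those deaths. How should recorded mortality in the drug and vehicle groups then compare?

If this comparison were to mislead while the untouched larvae stayed healthy, the cause would most plausibly lie in the injections, which those larvae never receive. Deaths from solvent, drug or wounding would be recorded as though they were due to infection.

The solvent dose is very small. Ten microlitres at 0.1% contains 0.01 µL of dimethyl sulfoxide, about 0.004% of larval mass, which is far below a harmful amount and is the same in both groups. The drug dose is 0.4 nmol, roughly 0.2 µg or 0.6 mg/kg. Only drug toxicity would act on one group alone, and to erase the benefit it would have to kill more than half of the larvae that would otherwise survive. MK-8245 inhibits stearoyl-CoA desaturase, an enzyme insects also possess, but lethality on that scale within 48 hours is unlikely from one small dose in last-instar larvae with ample fat reserves.

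Wounding is also shared by both groups, and injecting 10 µL through this needle is routine for larvae of this size. Even an independent 10% loss from handling would only shift mortality to about 73% with vehicle and 42% with drug, leaving a clear difference.

Scoring could mislead if melanisation alone counted as death, since living infected larvae also darken. Requiring unresponsiveness prevents that, and larvae killed by P. aeruginosa ordinarily blacken, so few deaths should be missed.

Under the planning assumptions, recorded 48-hour mortality should therefore be about 70% with vehicle and 35% with drug, or roughly 63 versus 31 or 32 deaths among the 90 larvae in each group. That is a relative risk of 0.5 and, if hazards are proportional, a hazard ratio of about 0.36. The stratified log-rank test should detect a difference of this size comfortably.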